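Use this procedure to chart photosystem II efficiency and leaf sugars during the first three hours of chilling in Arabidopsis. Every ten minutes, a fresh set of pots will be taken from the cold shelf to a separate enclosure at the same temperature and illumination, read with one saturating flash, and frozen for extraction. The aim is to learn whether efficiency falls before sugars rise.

Each plant is flashed only once. The preliminary report of inhibition in chilled Arabidopsis concerns measuring the same plants more often than hourly. Whatever causes that, no plant here has an earlier measurement to be affected by.

1. Assign pots to time points randomly, so that shelf position doesn't bias the curve.
2. Record F′ and Fm′, giving ΦPSII = (Fm′ − F′)/Fm′, then freeze promptly so that sugars match the reading.
3. Keep the ten-minute spacing, because extra time points add no pulses to any individual plant.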